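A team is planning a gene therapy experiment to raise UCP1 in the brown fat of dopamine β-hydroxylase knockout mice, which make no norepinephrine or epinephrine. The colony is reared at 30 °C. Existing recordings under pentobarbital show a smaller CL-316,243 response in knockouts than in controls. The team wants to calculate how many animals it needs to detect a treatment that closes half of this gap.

Remeasure the gap awake before calculating anything. Use 33 °C, 90 minutes of acclimation, a saline injection, and, after settling, 1 mg/kg subcutaneous CL.

The reason is that `observed gap = fat deficit + deficit arising elsewhere`. Anesthesia probably enlarges the second term, because mice without sympathetic support struggle to increase oxygen delivery. Your therapy addresses only the first. Since sample size scales as `1/effect²`, overstating the treatable gap twofold leaves you with a quarter of the animals needed.

Evidence for this bias is limited, so confirm by ex vivo respirometry that any fat deficit exists.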